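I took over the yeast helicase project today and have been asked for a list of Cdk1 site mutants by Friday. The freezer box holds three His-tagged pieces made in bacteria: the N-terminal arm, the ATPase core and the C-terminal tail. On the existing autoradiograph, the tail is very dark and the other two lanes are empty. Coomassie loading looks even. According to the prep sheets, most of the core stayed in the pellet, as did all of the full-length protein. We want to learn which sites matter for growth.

I could just order tail mutants, but what does the empty core lane tell me? Most of that protein was insoluble, and what we recovered may be misfolded, with its sites hidden. Even loading cannot exclude that. A smaller piece of the very same sequence might label well. I don't know the odds, since the evidence on this is sparse, but a few constructs will let me check.

First I'll align the homologs and mark every Cdk1 motif, including those inside the ATPase fold. Then comes the essential purchase: two constructs for each cluster in or next to the core, one near 200 residues and one near 120 lying within it. I'm willing to cut through the domain, using loops where I can and keeping sites away from the ends.

I'll log solubility for each, then assay with cyclin-bound Cdk1. I need lanes with dead kinase, tag alone and no substrate. For comparison I'll use (band signal minus background) / moles of substrate.

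One reproducible, kinase-dependent positive keeps a region in play. A blank piece with motifs gets trimmed or given new boundaries, and labeling it with some other kinase wouldn't make the blank trustworthy. Only failure of short, soluble versions lets me shelve it. Even that is provisional, because cyclins can rely on distant docking motifs that I may have removed. Active full-length helicase would spare me much of this, but we have none.

Friday's list will therefore call the core unresolved. Conserved sites from any region that labels will be mutated, however much darker the tail is.

Trimming might also uncover a residue that the kinase never normally sees. I'll verify positions by alanine substitution, look for the phosphopeptides in helicase from yeast, and try rescuing the null with alanine and glutamate alleles. If neither rescues, both structural damage and a need for phosphate turnover remain possible.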